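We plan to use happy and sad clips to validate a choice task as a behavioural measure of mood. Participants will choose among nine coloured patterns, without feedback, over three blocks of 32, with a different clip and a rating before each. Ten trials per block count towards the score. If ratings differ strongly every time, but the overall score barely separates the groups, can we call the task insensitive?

Best answer. Your score combines responses to an initial treatment with responses to its repeats. Wherever exposure is prolonged or renewed, an outcome can drift back towards baseline even while other signs say that the treatment is in force. Fruit flies show the pattern: cold suppresses their egg development, but weeks later yolk comes back with the incubator just as cold.

Your ratings could be as falsely reassuring as that incubator's thermometer. Twenty of your thirty scored trials follow a second or third clip, so the score would probably understate sensitivity, and you might abandon a useful task.

So no, you couldn't conclude that yet. Re-induction can keep self-reports apart while the behavioural gap narrows sharply, though the reason hasn't been established. An even three-way split may cost a third to a half of the gap. Put the thirty scored trials straight after the first clip, with only essential fillers, and preregister that contrast. In any pilot using the original schedule, counterbalance the items and plot choices by block. A precisely estimated, near-zero difference in the first block would be much better grounds for rejecting the task.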